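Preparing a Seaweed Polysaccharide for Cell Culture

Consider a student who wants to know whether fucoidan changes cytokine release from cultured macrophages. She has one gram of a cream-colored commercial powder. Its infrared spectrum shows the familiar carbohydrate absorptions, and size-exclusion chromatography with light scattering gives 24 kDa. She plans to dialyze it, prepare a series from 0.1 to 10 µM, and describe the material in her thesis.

Her first task is to demonstrate fucose and sulfate in the powder as received. A product containing no detectable fucoidan can yield both of her observations. Size does not identify a substance, and the bands at 1000–1100 cm⁻¹ are shared by compounds as simple as mannitol.

She should begin by reexamining the spectrum at 1210–1260 cm⁻¹, where sulfate absorbs. An empty region casts strong doubt on the label. A band around 1620 cm⁻¹ may reflect uronic acids.

Next, the sugars are identified. A 10 mg portion is hydrolyzed in 2 M trifluoroacetic acid at 120 °C for two hours, dried, redissolved and filtered. It is analyzed by anion-exchange chromatography with pulsed amperometric detection, using standards for fucose, glucose, mannitol and uronic acids. An unhydrolyzed portion shows which sugars were already free. Fucose should be a principal constituent, whereas mannuronic and guluronic acids signal alginate. Amounts are expressed per gram of powder, because percentages of detected sugars ignore everything the detector misses.

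Carbon and sulfur are then determined by combustion, with plasma emission spectrometry for very low sulfur. The number of sulfates per sugar is approximately 2.25 × (%S/%C), provided that residues have six carbons and all sulfur is bound sulfate. Fucose-rich material may approach one, while unsulfated material lies near zero. There is no validated cutoff, so a verified fucoidan makes a useful parallel sample.

The three results should agree. Powder lacking fucose or sulfate is replaced, as no purification can supply the missing polymer. Powder consisting mainly of other substances is described as a mixture. Only confirmed identity justifies interpreting the 24 kDa value. Before that, the thesis should state "sold as fucoidan, identity unverified," with the lot and mass concentration.

Each new lot needs this evidence, which an outside laboratory or independent lot-specific data can supply. Whether authentic material affects macrophages remains for the experiment to determine.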